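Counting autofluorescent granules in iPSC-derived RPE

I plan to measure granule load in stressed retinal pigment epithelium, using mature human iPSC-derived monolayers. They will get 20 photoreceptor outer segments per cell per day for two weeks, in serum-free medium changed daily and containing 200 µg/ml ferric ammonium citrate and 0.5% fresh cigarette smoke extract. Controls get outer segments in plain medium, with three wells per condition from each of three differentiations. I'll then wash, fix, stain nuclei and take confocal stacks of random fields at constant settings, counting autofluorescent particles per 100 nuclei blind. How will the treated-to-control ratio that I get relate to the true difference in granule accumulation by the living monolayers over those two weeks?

Each day, a treated cell receives a fresh pulse of smoke oxidants, a continuing iron supply and a meal of easily oxidised membranes. The reactive smoke components fade between changes, but iron builds up and digestion slows. The resulting residue is long-lived, and these cells rarely divide, so it is neither diluted appreciably nor cleared during a few minutes of washing. Fixation therefore captures much the same load that the living cell held.

One concern is that the cells might be dying by then, so that the count reflects debris and a selected group of survivors. This would require substantial cell loss or monolayer breakdown. Mature RPE has strong antioxidant defences and stores iron in ferritin, ferric ammonium citrate is a relatively mild way to load it, and 0.5% extract is a low dose. Sublethal stress is the likelier state. Counting per nucleus accommodates small losses, and nuclear density and shape in the same stacks would reveal large ones.

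A second concern is that the cell may still be handling its last meal when fixed, with some outer segments bound to its surface or in young phagosomes. These would need to form a large share of the counted particles to distort the ratio badly. Fresh outer segments are generally dimmer than oxidised residue, and a day after feeding much of that meal has been processed. Fixing both groups at that same interval and counting within the cell layer should keep this contribution modest.

The measured ratio should thus be a fair, approximate estimate of the true ratio of granule loads, and will most likely exceed one. Merging of crowded granules may compress it somewhat, without reversing it. It describes net accumulation, meaning the balance of uptake, formation and clearance over the two weeks.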